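# Unheated serum can hide weak antibody responses in bead assays

In bead immunoassays, where a labelled secondary antibody detects serum antibody bound to antigen, unheated serum can read falsely low. In mouse serum tested at 1:20 against a viral protein, IgM and IgG signals are roughly two- to tenfold lower without heating. Weak early and late IgM reads as negative, so the response seems to start later and end sooner. Strong samples are suppressed but stay positive, so a working positive control does not rule out the problem.

Active complement suppresses the signal, and heating inactivates it. Heat may also change epitope accessibility, which could explain part of the gain.

The natural response to serum interference is to dilute it away. That works for abundant IgG: unheated serum at 1:80 to 1:160 reads about as high as heated serum at 1:20 to 1:40. However, dilution barely helps even peak IgM, and it lowers early IgG signals further. Weak IgM stays undetectable in unheated serum from 1:20 to 1:160, yet is detected in heated serum at 1:20. A sample that is negative across an unheated dilution series may therefore still contain antibody, and a dilution chosen using strong IgG can miss weak responses.

This holds for pooled C57BL/6 mouse sera with one antigen on Luminex beads, and its reach to other species, antigens or platforms isn't established. Results also differ between labs, so check your own assay.

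**What to do**

- Heat serum once at 56°C for 30 minutes and test at low dilution. A dilution of 1:20 works.
- Set cutoffs from identically heated and diluted negatives, separately for IgM and IgG. Heating raises these cutoffs, so reusing unheated ones risks false positives.
- To check your assay, take known negatives and sera expected to be weak, such as early or late bleeds. Run them on one plate, both heated at 1:20 and unheated at your usual dilution. Your usual method is losing sensitivity if the heated preparation separates the weak sera more clearly from identically treated negatives.

If you need only a positive or negative call on abundant IgG, diluted unheated serum is adequate in this mouse system. When IgM, weak responses or timing matter, plan on heated serum at low dilution, read against heated negatives.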